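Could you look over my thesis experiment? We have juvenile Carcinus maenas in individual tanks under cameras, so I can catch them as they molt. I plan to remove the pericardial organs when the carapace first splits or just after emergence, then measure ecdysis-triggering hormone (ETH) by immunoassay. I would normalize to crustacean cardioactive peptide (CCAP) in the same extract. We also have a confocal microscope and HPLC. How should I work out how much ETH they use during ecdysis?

Your result will depend most on recovering the anterior and posterior bars beside the branchiocardiac veins. They hold most of the ETH and are easily lost when the organs turn transparent and delicate at the molt. That alone can look like a fall of around 95%. CCAP runs throughout the organ, so much of it survives the same damage, and your ratio would suggest selective secretion even if none occurred.

1. Double-label whole mounts for ETH and CCAP. Accept a peptide as a recovery control only if it occupies the same regions as ETH. Bursicon is also widespread, so substituting it will not help.

2. Inspect both bars on every organ before extraction. Discard incomplete specimens on anatomy alone, never because an assay reads low. Tabulate exclusions by stage, and say whether contents refer to one organ or a pair.

3. At intermolt, cut the bars off some organs and compare them with complete ones. If this matches your stage difference, unscored material cannot establish depletion.

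4. Compare verified whole organs from your two time points. Reserve others for staining, looking for terminals that remain but have emptied. Whether stores truly fall is still unsettled.

5. Use your cameras to time hemolymph samples closely. Expect a peak of roughly 2 nM shortly before emergence finishes and a return to baseline within two hours. Check that the signal co-elutes with synthetic ETH on HPLC, because nonspecific material inflates titers.

6. Multiply concentration by hemolymph volume. At 2 nM, each milliliter holds 2 pmol. This tells you whether intact stores could supply the peak, but it omits clearance and cannot give the fraction released.

If you cannot verify the bars in such small crabs, present the amounts recovered, name stage-dependent tissue loss as a possible explanation, and leave out any depletion or release percentage.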